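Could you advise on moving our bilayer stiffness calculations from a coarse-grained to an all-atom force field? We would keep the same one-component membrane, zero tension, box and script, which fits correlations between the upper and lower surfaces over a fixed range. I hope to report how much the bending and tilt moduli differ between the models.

A quick comparison could report a poorly constrained fit as a difference in stiffness. The valid range depends on the leaflet decoupling wavevector qd, which for DPPC near 320 K is about 0.8 nm⁻¹ in CHARMM36 and 1.1 in MARTINI. Tail flexibility, thickness fluctuations, packing between leaflets and a fitting trade-off with the tilt modulus are all candidates for that gap, with no clear front-runner. Look for such a shift in your own models.

From an all-atom trajectory, calculate the leaflet height cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩. Replace your fixed range with q < 0.9qd, and fit qd and both moduli through L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴].

Next, tally the distinct nonzero magnitudes (2π/L)√(i² + j²) in range, for side L and integers i and j. Fewer than four calls for a wider box, however long you run. For CHARMM36 DPPC, about 1,800 lipids is a sensible first attempt.

Compare the models only after each passes this count and gives consistent moduli across time blocks and cutoffs.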